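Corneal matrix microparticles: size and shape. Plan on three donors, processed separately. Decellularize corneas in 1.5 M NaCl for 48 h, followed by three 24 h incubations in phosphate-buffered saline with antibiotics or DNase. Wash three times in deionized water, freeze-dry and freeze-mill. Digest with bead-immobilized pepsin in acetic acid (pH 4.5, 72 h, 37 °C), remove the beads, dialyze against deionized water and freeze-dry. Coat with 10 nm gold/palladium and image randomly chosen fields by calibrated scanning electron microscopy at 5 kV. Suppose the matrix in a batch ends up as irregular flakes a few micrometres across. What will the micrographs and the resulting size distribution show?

Dried salt could be mistaken for matrix particles, but only if an appreciable amount reached the final drying step. Here the NaCl and phosphate are removed by three water washes and later by dialysis against deionized water, which also clears the acetate. Any remaining acetic acid is volatile. Too little residue survives to affect the count. The 10 nm coating adds under 1% to the width of a particle this size, and random fields limit selection bias. The micrographs will therefore show irregular flakes of corneal matrix, and their projected diameters will form a distribution centred on a few micrometres. Report the median and spread of these dry sizes for each donor.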